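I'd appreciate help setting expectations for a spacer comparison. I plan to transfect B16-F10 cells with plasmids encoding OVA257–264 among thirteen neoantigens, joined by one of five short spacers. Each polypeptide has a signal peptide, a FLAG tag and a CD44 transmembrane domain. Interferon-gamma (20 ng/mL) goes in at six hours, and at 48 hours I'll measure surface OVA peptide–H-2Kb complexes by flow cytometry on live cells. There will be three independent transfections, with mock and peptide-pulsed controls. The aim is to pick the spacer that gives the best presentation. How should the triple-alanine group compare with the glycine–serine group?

Presentation depends on releasing SIINFEKL with the correct ends. The proteasome generally makes the C-terminal cut, and aminopeptidases trim the N-terminus. Alanine flanks support both steps, whereas glycine-rich flanks tend to be cleaved less efficiently.

The main concern is that the signal peptide and CD44 anchor direct the polypeptide into the secretory pathway, away from cytosolic proteasomes. However, an artificial string of epitopes is unlikely to fold well, and failed translocation and ER-associated degradation should supply ample cytosolic substrate. Membrane proteins routinely yield class I peptides this way. Reversing the ranking would require the glycine–serine construct to reach the proteasome sufficiently more often to outweigh its poorer cleavage. With identical targeting elements and epitopes, a modest difference is more likely. Surface FLAG should not be treated as a measure of total synthesis, since it detects protein that escaped degradation.

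Low H-2Kb in B16-F10 could compress differences, but 42 hours of interferon-gamma should adequately induce both MHC and the processing machinery, with peptide pulsing confirming surface H-2Kb.

The triple-alanine group should therefore show more SIINFEKL–H-2Kb staining than the glycine–serine group, although the fold difference cannot be predicted reliably. The design suits that choice, with the ranking applying most directly to SIINFEKL in this position.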